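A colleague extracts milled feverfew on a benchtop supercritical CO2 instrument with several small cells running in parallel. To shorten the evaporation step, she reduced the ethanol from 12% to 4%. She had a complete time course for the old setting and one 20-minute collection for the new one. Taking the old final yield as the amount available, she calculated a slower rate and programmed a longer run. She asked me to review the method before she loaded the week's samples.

Her calculation assumes that both fluids eventually recover the same amount. Less ethanol can lower the plateau itself, leaving extra time nearly useless. It can also just slow extraction, so that yield almost catches up. Reports are mixed, and her single collection cannot tell which applies. She should collect timed fractions at both settings for at least twice the usual duration, plot cumulative yield per gram against solvent per gram, and fit each plateau separately. The longer program is justified only if the 4% curve itself climbs to the yield she needs.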